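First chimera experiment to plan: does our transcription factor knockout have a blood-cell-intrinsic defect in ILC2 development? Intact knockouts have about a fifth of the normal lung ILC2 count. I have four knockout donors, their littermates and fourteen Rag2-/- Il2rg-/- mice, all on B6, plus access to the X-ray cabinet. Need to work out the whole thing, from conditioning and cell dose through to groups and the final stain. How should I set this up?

I'd make competitive chimeras, since wild-type cells in the same mouse control for the environment. You'll need B6 CD45.1 competitor marrow, ideally CD45.1/2. Give six recipients knockout plus competitor and six littermate plus competitor, mixed 1:1, leaving two irradiated but untransplanted. Keep donors separate, with one or two sex-matched recipients each, and treat donor as the replicate. Without congenics, use unmixed marrow, which tests blood-intrinsic but not ILC2-intrinsic effects.

Your hosts are presumably CD45.2 but lack mature lymphocytes, so sublethal conditioning is enough: about 4 to 5 Gy, checked against your cabinet's dosimetry and animal protocol. Inject 5 million total cells intravenously 4 to 24 hours later, saving some mix to confirm the ratio. Monitor weights for two weeks, bleed at six and harvest lung, spleen and marrow at ten to twelve.

Stain lung for viability, CD45.1, CD45.2, lineage (CD3, CD5, TCRβ, TCRγδ, CD19, NK1.1, CD11b, CD11c, Gr-1, FcεRI, Ter119), CD90.2, CD127, ST2, CD25 and GATA3. Add α4β7, Flt3 and PD-1 for marrow progenitors.

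Require ST2 and CD25 on ILC2s, because host lungs can retain a few immature CD127+ GATA3-high cells that lack both and could pass for CD45.2 knockout cells. Not every lab sees them, so check your untransplanted pair and confirm their final gate is essentially empty.

Compare the knockout share of ILC2s with its share of splenic B cells, provided those are unaffected, because surviving host cells confound myeloid references. Selective loss relative to littermate chimeras indicates an intrinsic defect, and loss in marrow progenitors too points to development rather than lung maintenance.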